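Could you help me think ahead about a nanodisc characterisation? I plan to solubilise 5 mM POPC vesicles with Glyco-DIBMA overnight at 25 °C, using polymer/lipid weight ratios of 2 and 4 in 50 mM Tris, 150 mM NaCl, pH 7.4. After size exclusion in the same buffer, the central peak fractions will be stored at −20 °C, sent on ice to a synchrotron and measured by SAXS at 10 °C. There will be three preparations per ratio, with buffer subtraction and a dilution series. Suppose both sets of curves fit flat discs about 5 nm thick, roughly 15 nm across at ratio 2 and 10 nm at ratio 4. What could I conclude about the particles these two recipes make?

Freezing is the step most likely to do something unintended. Ice concentrates the salt and particles, while POPC passes through its gel transition, so discs could fuse or stack. However, turning 10 nm discs into 15 nm ones means more than doubling their average area. The charged, sugar-bearing polymer rim opposes this, and uncontrolled fusion or aggregation would usually produce a low-angle upturn, stacking peaks or poor fits. Reproducible single-bilayer fits across preparations and dilutions make substantial damage unlikely. Comparing DLS before and after thawing would cheaply check for a smaller shift.

Cooling the Tris raises its pH to roughly 7.8 at 10 °C, which if anything keeps the polymer better charged, and POPC remains fluid. The column removes free polymer that would otherwise contribute scattering, but taking central fractions also trims the size distribution. That understates heterogeneity without plausibly creating the difference between recipes.

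You could conclude that both recipes make predominantly single-bilayer nanodiscs, and that more polymer gives smaller ones, about 10 versus 15 nm, as expected when more rim is available per lipid. Report these as model-derived dimensions of the main purified populations at 10 °C, stating the storage conditions and whether the diameter includes the polymer belt.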